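A cup of recovery gel is low in protein and lacks vitamins. I read today that mouse pups separated from their mothers and weaned early onto it are light and high in stress hormone, while those on moist chow stay near normal. What looks like separation stress is possibly malnutrition.

Nematode larvae have a related difficulty. They mature on a full ration of heat-killed bacteria but can arrest after modest dilution, probably because heating destroys something they need. In both cases food is visibly present, yet an ingredient nobody meant to study may be deciding the outcome.

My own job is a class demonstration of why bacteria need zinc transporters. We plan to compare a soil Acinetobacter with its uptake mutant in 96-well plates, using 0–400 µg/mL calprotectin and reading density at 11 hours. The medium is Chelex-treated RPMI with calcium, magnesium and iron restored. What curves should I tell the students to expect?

This is another pared-down diet whose adequacy I am taking on trust, and any unintended gap in it could cap growth. Our medium corresponds to the gel or the heated bacteria, and manganese to the missing nourishment: the resin removes it, and calprotectin captures it along with zinc. In the pups a shortage may create a difference, but mine would hit both strains and shrink one. I could get two low, nearly identical curves, and a class convinced that the transporter does nothing.

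I can't simply serve the equivalent of chow, since zinc has to stay scarce. The main series will get 25 µM final manganese and no added zinc, which should let wildtype pull ahead. Not every lab sees this masking, so I'll rehearse beside plates with neither metal, 25 µM zinc, and both. I'll promise separated curves only if the mutant lags with manganese alone and zinc restores it.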